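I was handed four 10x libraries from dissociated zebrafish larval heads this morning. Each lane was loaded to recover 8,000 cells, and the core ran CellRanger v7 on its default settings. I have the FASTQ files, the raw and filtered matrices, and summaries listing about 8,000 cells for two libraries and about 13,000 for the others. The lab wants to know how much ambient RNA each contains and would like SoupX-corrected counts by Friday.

I should rerun the two larger libraries with `--force-cells=9600`, 20% above expected recovery, provided their log UMI histograms show a separate low peak. Where would 5,000 extra cells have come from? They are probably empty droplets or damaged cells. If I pass them straight to SoupX, it will see "cells" made almost entirely of ambient RNA, and it could overestimate contamination severalfold and subtract real expression.

After the rerun, I want that low peak smaller but still visible, so I know the cap reaches past the good cells. If it disappears, I'll try 11,000. Then I'll put a threshold at each library's own trough, cluster provisionally, and drop the barcodes below it unless they have distinctive markers. I should also ask how reliable the loading counts were, since my cap rests on them.

SoupX gets the reclustered cells and the complete raw matrix. I'll read the `autoEstCont` result before running `adjustCounts`, expecting roughly 0–10%. The 20% margin has little evidence behind it, so I'll check that nearby caps give similar estimates.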